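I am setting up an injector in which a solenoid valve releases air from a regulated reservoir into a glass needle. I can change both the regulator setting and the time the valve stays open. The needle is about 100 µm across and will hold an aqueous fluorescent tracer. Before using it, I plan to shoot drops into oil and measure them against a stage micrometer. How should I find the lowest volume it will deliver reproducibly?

Most people would begin by turning down the regulator, but that may not give the lowest volume. With a pulsed diaphragm pump and a tip near your size, low pressure needs longer pulses for stable ejection and about doubles the smallest dose. That pump does best at maximum pressure and 10 ms or less, giving roughly 25 nL. Whether a valve and reservoir behave likewise is not established, so compare pressures directly.

Begin at your injector's maximum working pressure, with 10 ms as a trial opening time. Keep the pressure constant and vary the time to find both limits of stable ejection. At each setting, photograph replicate drops and calculate V = πd³/6 from the diameters of the round, unbroken ones.

Next, repeat at a lower pressure, letting it have its own shortest stable opening time. Compare the two minimum volumes and their standard deviations. Fit volume against time within the stable ranges, confirm with fresh drops, and recalibrate after changing needle, liquid or pressure.

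If the top pressure makes the smaller stable drop, use it with its briefest stable opening. Otherwise, use the setting that delivers your dose with less scatter.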